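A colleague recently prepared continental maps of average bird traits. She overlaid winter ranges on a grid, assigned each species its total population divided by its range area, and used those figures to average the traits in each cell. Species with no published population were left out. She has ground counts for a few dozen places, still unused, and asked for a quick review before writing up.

Most people would reach for those densities first, since the target is an average over individuals. Yet they often misidentify the locally common species, adding considerable error, while local abundance may be so weakly tied to traits that ignoring it barely matters. She should restore the omitted species and simply average trait values across the species in each cell, which usually fits as well or better. She should then regress both maps on count-weighted ground means, also using matched species sets, and retain densities only where R² and slope justify them.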